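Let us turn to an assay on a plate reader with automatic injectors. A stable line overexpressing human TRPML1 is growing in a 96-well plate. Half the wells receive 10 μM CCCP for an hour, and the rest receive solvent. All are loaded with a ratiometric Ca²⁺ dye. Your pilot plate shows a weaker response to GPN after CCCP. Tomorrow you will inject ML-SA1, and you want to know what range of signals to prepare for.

What catches a channel physiologist's eye is that hour of CCCP. It means sustained production of reactive oxygen species, and human TRPML1 is activated by oxidants. Your channels have probably been letting Ca²⁺ out since well before the injection.

You might prepare for a weaker signal because the store is smaller. Prepare for a stronger one. GPN needs no TRPML1 to release Ca²⁺, but an agonist peak is a race between channel flux and cellular clearance. Flux is roughly channel number times open probability times driving force. Imagine keeping four fifths of the driving force while doubling open probability. You get 1.6 times the flux. Neither overexpression nor averaging across a well removes that effect.

So, first, find an agonist concentration that leaves headroom, and read quickly enough to catch the peak. Inject GPN and ML-SA1 into separate matched wells in Ca²⁺-free buffer with 1 mM EGTA.

Second, take off each baseline and divide treated by solvent for each probe.

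Third, put those ratios side by side. GPN down with agonist up suggests sensitized channels and a standing leak. Both down suggests depletion, with sensitization still possible. Agonist down alone suggests channel loss or inhibition.

Fourth, move to whole-endolysosome patch clamp, where you control the lumen. Look for greater basal current in this line, or greater agonist-evoked current in the parental cells.

Fifth, test the role of oxidants. Adding 5 mM N-acetylcysteine, or substituting zebrafish TRPML1.1, which oxidants do not activate, should largely abolish the extra basal current. You would have to validate those controls for plate signals yourself.

Finally, check acute CCCP effects and lysosomal pH, remembering that LysoTracker can overlook small shifts.

Keep in mind that you have only inferred drainage, and that GPN can involve the ER. Saturate the agonist or nearly exhaust the store, and the increase may vanish.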